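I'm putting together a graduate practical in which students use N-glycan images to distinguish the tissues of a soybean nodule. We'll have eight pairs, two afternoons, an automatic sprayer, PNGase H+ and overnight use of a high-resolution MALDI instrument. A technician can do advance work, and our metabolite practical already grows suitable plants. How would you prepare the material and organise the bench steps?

Begin with what the specimen has to withstand. The molecule of interest must remain in position through repeated soaking, and then be open to enzymatic attack. A preparation that serves well for direct detection promises neither, because loose molecules can diffuse out and dried ones can become hard to reach.

That makes it risky to borrow fresh-frozen sections from a metabolite class. With nodules, they can produce no identifiable N-glycans. Probably the glycoproteins are lost or their glycans are hidden, although the cause hasn't been established. All eight pairs could get empty maps and blame their technique.

Use formalin-fixed, paraffin-embedded nodules. Have the technician fix them in 10% formalin for 24 hours, rinse, dehydrate, embed, and cut 7 µm sections onto indium tin oxide slides. On the first afternoon, students heat these at 60°C for an hour, dewax, rehydrate, and steam for 30 minutes in citraconic buffer near pH 3. State in the handout that slides go directly to the desiccator without a water exchange, since PNGase H+ needs low pH. On the second, they spray enzyme at about 100 U/mL, incubate in humidity for two hours at 37°C, and add CHCA. Outcomes aren't consistent across laboratories, so rehearse before term with a paraffin and a frozen section, and confirm which gives glycans in your hands.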